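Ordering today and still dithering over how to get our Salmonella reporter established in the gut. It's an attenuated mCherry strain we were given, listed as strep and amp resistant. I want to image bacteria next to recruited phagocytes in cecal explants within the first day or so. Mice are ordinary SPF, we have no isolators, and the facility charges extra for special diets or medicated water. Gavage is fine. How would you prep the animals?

I'd give a single ampicillin gavage a day before infection, which needs no special diet or water. Streptomycin also opens the niche, but with SPI-2 mutants such as ssaV it can leave SPF mice barely inflamed on day one, so you may have few recruited phagocytes to image.

1. Order ampicillin sodium salt and use C57BL/6 mice aged 8 to 12 weeks, under your animal and BSL-2 approvals.
2. Fast for four hours, gavage 20 mg in 50 µL sterile water, and return food.
3. Grow the reporter overnight with 100 µg/mL ampicillin, subculture 1:20 for four hours in LB with 0.3 M NaCl, and wash in PBS.
4. At 24 hours after ampicillin, following another short fast, gavage about 5 × 10^7 CFU.
5. Harvest at 8 to 12 hours for early recruitment, or 18 to 24 hours for plentiful neutrophils. Include an ampicillin-only mouse to judge autofluorescence.

Ask what the attenuation is, since ssaV and aroA mutants can still cause early inflammation, whereas SPI-1 mutants cause little. Check that mCherry is constitutive, too, because SPI-2 promoters mainly label intracellular bacteria.

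The ampicillin resistance probably marks the reporter plasmid, so compare cecal counts on streptomycin plates with and without ampicillin to check retention. Plasmids and colony microbiota can both affect inflammation, so pilot a few mice, checking histology and that day-one fecal lipocalin-2 is well above 200 ng/g.

Rinse explants gently and image promptly in oxygenated medium, since mCherry needs oxygen to mature. Add a far-red anti-Ly6G or anti-CD11b to today's order to label the phagocytes.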